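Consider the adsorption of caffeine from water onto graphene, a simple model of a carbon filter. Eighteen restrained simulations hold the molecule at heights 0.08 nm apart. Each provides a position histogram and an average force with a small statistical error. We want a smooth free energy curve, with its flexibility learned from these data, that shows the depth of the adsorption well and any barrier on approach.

Make the noise levels unknowns in your Gaussian process, with one σf for all histogram free energies and one σd for all mean forces. They must absorb whatever the kernel cannot describe, as well as sampling error. Pin them to the statistical errors, and the length scale may shrink severalfold, creating ripples that resemble adsorption barriers.

1. Build the joint value and derivative covariance K from k = w² exp[−(x−x′)²/(2ℓ²)]. Set C = K + blockdiag(σf²I, σd²I), plus tiny jitter.
2. Remove window offsets with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H marks each histogram value's window and is zero for forces.
3. For observations y, add broad normal log priors on ln ℓ, ln w, ln σf and ln σd to ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].
4. Sample this target with the No-U-Turn sampler and average the predicted profiles.

Be suspicious of multiple modes or a length scale far below 0.08 nm. Evidence across systems is thin, so compare with a weighted histogram profile wherever sampling is good.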